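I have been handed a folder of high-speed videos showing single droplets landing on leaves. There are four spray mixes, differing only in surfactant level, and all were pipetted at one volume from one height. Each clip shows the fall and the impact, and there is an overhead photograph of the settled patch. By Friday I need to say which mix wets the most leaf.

My instinct is to divide spread diameter by in-flight diameter. But pipetted surfactant droplets can hold bubbles, more often in stronger mixes. Air would enlarge my denominator, so the ratio could drop even as coverage grows.

Since liquid volumes match, I'll trace the overhead patches at one settled time and rank by area, A. Any normalising diameter must come from the volume: Dₗ = (6V/π)^(1/3), giving √(4A/π)/Dₗ. Evidence for these bubbles is limited, so I'll look through my own pre-impact frames and see whether the order holds with bubbly droplets left out.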